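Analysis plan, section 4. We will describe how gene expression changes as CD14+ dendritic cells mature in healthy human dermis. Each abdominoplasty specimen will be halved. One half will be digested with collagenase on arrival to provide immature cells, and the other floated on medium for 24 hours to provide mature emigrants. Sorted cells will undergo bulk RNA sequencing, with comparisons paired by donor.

We will sort CD14+CD1c+ cells from both halves, after excluding autofluorescent macrophages. CD14+ emigrants are essentially this subset, whereas digests also contain CD14+CD1c− macrophages that stay in the tissue. With CD14 alone, macrophage genes would falsely fall with maturation and dendritic genes would falsely rise. Fluorescence-minus-one controls will set each preparation's CD1c boundary, with dim positives included. Apparently falling genes will be checked against the digest's separately collected CD14+CD1c− cells. Because laboratories report mixed results, a pilot will check that CD1c− cells remain in the spent dermis and stay CD1c− in culture.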